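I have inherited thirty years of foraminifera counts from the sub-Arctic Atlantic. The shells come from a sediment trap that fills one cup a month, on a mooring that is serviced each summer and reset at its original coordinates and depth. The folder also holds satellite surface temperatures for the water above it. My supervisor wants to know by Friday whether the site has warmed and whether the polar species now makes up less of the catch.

The mooring has always gone back to the same coordinates, and that settles my approach. With decades of open-ocean plankton data, I would worry if the samples came from merchant ships. Their tracks can migrate across temperature gradients far enough to hide all the regional warming, even with latitude and month in the model. An anchored trap has no track to migrate, and I am only being asked about this site, so the standard regressions will do.

I will fit temperature = month effect + b × year + error, allowing autocorrelated errors because warm months come in runs. Then I will model the polar species' count out of each cup's total, using the same predictors and allowing for overdispersion and serial correlation. Keeping the totals matters because sparse winter cups give noisy proportions.

After looking over the residuals, I will send both trends per decade with confidence intervals. If the temperature slope turns out flat, I will report that no warming is detectable at the mooring over this period.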